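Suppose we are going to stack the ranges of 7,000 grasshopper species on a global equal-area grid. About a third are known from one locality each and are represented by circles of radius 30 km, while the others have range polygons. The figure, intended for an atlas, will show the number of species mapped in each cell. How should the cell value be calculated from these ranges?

Begin with the records. Each species' localities become a shape of area A, and that shape becomes a set of occupied cells. Let p(i, j) equal 1 if species i occupies cell j, and 0 otherwise. A stacked map then has the form

S(j) = Σ w(i) × p(i, j),

where w(i) is the species' weight and the sum runs over species.

A rarity map usually sets w = 1/A. A lone locality yields a circle of 2,827 km², which contributes about 100 times as much per cell as a range of 280,000 km². Many such circles can dominate the map with isolated hotspots, and that is the reason for softening the weight to 1/(A + c).

The atlas, however, asks for the number of species. That sets w = 1 for every grasshopper, giving

S(j) = Σ p(i, j).

Area has dropped out of the weight. A one-locality species adds exactly one to each cell it occupies, just as a continental species does, so there is nothing to soften. Add the presence layers and plot the counts.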